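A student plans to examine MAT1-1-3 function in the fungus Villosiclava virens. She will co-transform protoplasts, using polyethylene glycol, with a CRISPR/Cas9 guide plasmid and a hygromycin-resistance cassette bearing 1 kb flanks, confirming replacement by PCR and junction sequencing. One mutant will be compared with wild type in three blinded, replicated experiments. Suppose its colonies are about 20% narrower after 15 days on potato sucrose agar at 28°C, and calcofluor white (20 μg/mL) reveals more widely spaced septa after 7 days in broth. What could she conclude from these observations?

The first consideration is whether the assays can register a real difference. Villosiclava virens grows slowly, adding very roughly 2–3 mm of diameter a day, so a 15-day colony should be about 30–45 mm across on a 90 mm plate. The wild type will not have run out of room, and a 20% deficit amounts to 6–9 mm, against a measurement error of about 1 mm. Calcofluor can disturb wall assembly during hours of growth, but staining for a few minutes cannot reposition existing septa. Wider spacing is also compatible with slower extension, since compartment length depends on how often septa form relative to tip growth.

The other concern is that making the mutant changed something else, which junction sequencing would not reveal. In a genome of roughly 40 Mb, a 12-base seed with its PAM occurs by chance about 0.3 times, and efficient cutting usually requires most of the remaining bases to match too. A damaging off-target cut is therefore unlikely with a well-chosen guide. Hygromycin resistance usually costs far less than a fifth of growth on drug-free medium. Protoplast regeneration or a stray plasmid insertion is the more credible alternative, and repeated assays of one clone cannot exclude it. However, most transformants grow normally, and this one would need an incidental change affecting both extension and septation. That remains possible, but nothing described points to it.

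She could conclude that the verified deletion strain has reduced radial growth and longer hyphal compartments under these conditions. The likeliest reading is that MAT1-1-3 contributes, directly or indirectly, to normal vegetative growth and septum spacing. She should report it as resting on one mutant, with complementation or a second independent deletion making the attribution firm.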